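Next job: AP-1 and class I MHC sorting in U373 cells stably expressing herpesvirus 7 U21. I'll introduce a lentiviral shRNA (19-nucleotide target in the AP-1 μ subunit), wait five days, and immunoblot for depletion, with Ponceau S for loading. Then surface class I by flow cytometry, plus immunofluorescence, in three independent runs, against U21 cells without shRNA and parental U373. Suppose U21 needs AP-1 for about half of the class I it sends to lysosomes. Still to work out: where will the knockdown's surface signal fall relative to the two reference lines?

Let's set parental surface class I at 100 and, as a rough illustration, U21 cells at 20. U21 then diverts 80 units. If half of that needs AP-1 and the spared molecules reach the surface, complete depletion gives us about 60.

Next we compare the clocks. Lentiviral expression takes a day or two, and the existing μ subunit decays with a half-life of very roughly a day, helped by cell division. Surface class I turns over in hours to about a day. Five days should therefore get us most of the way to the new steady state. Residual AP-1 or untransduced cells would reduce the recovery, and the blot and flow histograms will help us spot those.

Could the hairpin alter class I through another target? It could, but it would need to shift levels about twofold to erase the recovery or bring it up to parental. That is unlikely for a given hairpin, although a non-targeting vector and a second hairpin would secure the attribution.

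We should expect the knockdown to fall between the two references, clearly above untreated U21 cells and below parental U373. It should recover up to about half the gap, roughly 40 to 60 on our linear scale, with some lysosomal class I still visible by immunofluorescence.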